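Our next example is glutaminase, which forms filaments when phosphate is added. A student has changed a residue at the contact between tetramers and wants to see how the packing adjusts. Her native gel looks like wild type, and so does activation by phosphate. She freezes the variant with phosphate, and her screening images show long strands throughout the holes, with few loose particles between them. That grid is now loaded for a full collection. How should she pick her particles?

She should trace the filaments, just as she would for wild type. Remember when we hesitate to do that. If an interface is altered and our only reassurance comes from gels and activity, the grid may hold mostly free building blocks, since these can be active in some enzymes. We then start with blob picking, particularly if the melting temperature has dropped. But she has already seen filaments dominating this very grid, and that settles the matter. She can extract overlapping segments, classify them and refine the helix.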